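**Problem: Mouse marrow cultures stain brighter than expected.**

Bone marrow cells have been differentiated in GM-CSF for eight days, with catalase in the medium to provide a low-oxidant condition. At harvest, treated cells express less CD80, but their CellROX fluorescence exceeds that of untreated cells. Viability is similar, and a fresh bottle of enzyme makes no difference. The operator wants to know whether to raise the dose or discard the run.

Eight days of exposure is long enough for cells to change their own oxidant production. Brightness therefore does not show that catalase failed. Human monocyte-derived dendritic cells can brighten while medium peroxide falls, although the evidence is thin and the direction needs checking in mouse cells.

**Action:** Keep the dose and assay supernatant H₂O₂ using Amplex UltraRed with peroxidase. A decrease confirms scavenging. From the same wells, calculate each mouse's CellROX ratio using medians: (treated stained − treated unstained)/(control stained − control unstained).

Then find out what lowers CD80. Split both arms among vehicle, the mitochondrial antioxidant MitoQ and the NADPH oxidase inhibitor DPI, choosing doses that dim CellROX without killing cells. If suppression restores CD80 and narrows the gap between arms, increased intracellular oxidants are implicated, and "low-oxidant condition" is a misleading label. If it copies or deepens the defect, oxidant loss is more likely.

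**Caution:** CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins, so leave the species and source unnamed.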